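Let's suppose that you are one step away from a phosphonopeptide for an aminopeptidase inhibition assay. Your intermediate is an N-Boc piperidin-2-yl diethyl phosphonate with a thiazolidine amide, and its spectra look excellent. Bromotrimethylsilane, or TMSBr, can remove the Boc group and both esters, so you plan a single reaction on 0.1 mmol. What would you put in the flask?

Notice that you are uncovering an amine while cleaving ethyl esters beside it. Practical experience tells us to expect N-alkylation, probably from the liberated ethyl bromide, so TMSBr alone risks putting a mixture into your assay.

Dry your intermediate with 3.5 equivalents of 3-mercaptopropyl silica. Add dry acetonitrile and 6.0 equivalents of triethylamine, and stir for five minutes. Now cool to zero Celsius, drip in 5.0 equivalents of TMSBr, and allow 12 to 48 hours at room temperature. Write down that order: both additives go in first, and the TMSBr goes in last.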